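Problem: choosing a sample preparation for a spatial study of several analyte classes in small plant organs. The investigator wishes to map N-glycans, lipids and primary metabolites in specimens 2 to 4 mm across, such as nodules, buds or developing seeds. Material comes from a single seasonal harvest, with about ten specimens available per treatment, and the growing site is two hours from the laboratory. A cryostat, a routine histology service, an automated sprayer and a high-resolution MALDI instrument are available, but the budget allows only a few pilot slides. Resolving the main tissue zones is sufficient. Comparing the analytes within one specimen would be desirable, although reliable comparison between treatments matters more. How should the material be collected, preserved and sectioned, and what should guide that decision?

Split each treatment, freezing about half unfixed for lipids and metabolites and fixing the rest for paraffin sections for glycans. Each analyte's needs should guide the choice: metabolites change within minutes, and paraffin processing removes most of them along with the lipids, whereas unfixed plant cryosections can give few or no N-glycans, possibly because glycoproteins wash out. That doesn't hold for every tissue, so check yours in a pilot.

1. Collect at the same time of day, alternating treatments and sampling separate plants. Gather spare material for pilots.
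2. Orient each specimen for freezing in a small mould of chilled 2% carboxymethylcellulose or HPMC/PVP hydrogel and immediately freeze in isopentane on dry ice. Avoid OCT, which suppresses ions. Transport on dry ice and store sealed at −80°C.
3. Cut at 12 to 20 µm, at about −20°C, and thaw-mount on conductive slides. Take consecutive sections for metabolites, lipids and histology, plus spares. Put every treatment on each slide.
4. Vacuum-dry metabolite and lipid sections and analyse them promptly, unwashed. Start with NEDC in negative mode for metabolites and DHB in positive mode for lipids.
5. Put glycan specimens into 10% formalin on site for 24 hours, then have them paraffin-embedded and cut at 7 µm onto conductive slides. Dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3. Dry without a water rinse to keep the pH low. Digest with an acidic PNGase such as H+, since PNGase F misses core alpha-1,3-fucosylated glycans, then apply CHCA.

Pixels of 30 to 50 µm should resolve the main zones. Compare zone averages, with the plant as the replicate.

Spend the first pilot slide on section quality and small molecules, the second on paraffin glycans with a horseradish peroxidase control, and the third on glycans from cryosections fixed on the slide. If possible, do this on similar material before harvest. Conductive tape helps crumbly sections, and poly-L-lysine helps those that lift.

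Splitting halves replication, so if fixed cryosections match paraffin before harvest, freeze all ten and use serial sections for all three classes. Imaging lipids and then glycans on one section suits questions needing exact overlap, but adds variability and needs the same check.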